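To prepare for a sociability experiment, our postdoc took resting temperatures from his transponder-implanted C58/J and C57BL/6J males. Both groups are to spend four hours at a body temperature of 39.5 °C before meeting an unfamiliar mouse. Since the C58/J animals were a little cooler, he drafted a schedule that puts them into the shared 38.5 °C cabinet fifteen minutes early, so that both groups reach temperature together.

This schedule would overheat the C58/J group. Being cool at rest does not predict the response to warming: expect them to need roughly 33.5 °C, five degrees below C57BL/6J, and to exceed 40 °C in the shared cabinet. Heat the strains separately. Because that figure comes from a single laboratory, try it on two or three closely monitored mice, moving up 0.5–1 °C only if they level off too low. Back off as any approaches 40 °C, and withdraw and cool it at 40.5 °C or on signs of distress.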